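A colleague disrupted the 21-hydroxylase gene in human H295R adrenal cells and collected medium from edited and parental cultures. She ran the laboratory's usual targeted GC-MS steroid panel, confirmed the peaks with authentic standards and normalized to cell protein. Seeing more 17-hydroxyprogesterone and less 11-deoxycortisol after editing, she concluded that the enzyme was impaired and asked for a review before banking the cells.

A hasty report could name the wrong marker if it applied this panel to mouse urine. Adult mice lack adrenal CYP17A1 and extensively hydroxylate the progesterone that accumulates, making a trihydroxylated tetrahydroprogesterone the appropriate target there.

Her samples, however, come from human adrenal cells that express CYP17A1. In these cultures, 17-hydroxyprogesterone is the expected substrate and 11-deoxycortisol is its direct product. The usual panel therefore measures the right pair, and her interpretation stands. She should report the substrate-to-product ratio across replicate cultures and go ahead with banking.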